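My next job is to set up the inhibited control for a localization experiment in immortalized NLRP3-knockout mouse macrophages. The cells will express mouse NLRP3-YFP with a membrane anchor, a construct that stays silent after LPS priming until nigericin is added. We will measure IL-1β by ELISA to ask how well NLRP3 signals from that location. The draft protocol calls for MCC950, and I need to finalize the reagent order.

The IL-1β in this assay comes about in two stages. LPS supplies the precursor, and nigericin then prompts NLRP3 to assemble and activate caspase-1, leading to release of the mature cytokine. MCC950 interrupts this by holding the NACHT domain closed.

An engineered fusion makes me pause, because those that cluster and signal with no trigger can resist MCC950 even at 10 µM. For one of those, I would order oridonin or CY-09 and add it before induction.

Our construct, however, does nothing until it gets nigericin. Membrane-tethered versions that still need a trigger are suppressed by MCC950 much as wild type is, so the anchor gives me no reason to change drugs.

I will pretreat with MCC950 before nigericin, run matched vehicle wells, and keep the usual wild-type and no-nigericin controls. Each result will be expressed as 100 × treated/vehicle for that construct, and I expect a clear drop. MCC950 goes on the order, and the protocol stays as drafted.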